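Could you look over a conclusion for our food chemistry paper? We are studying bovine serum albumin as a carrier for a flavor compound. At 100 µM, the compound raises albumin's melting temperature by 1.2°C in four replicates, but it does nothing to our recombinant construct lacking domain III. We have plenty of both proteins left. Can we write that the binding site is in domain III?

Not yet, because a detergent can also cause a small shift that disappears with a domain. Melt both proteins with 100 µM CHAPS alongside your compound and vehicle, matching buffer and solvent. If the patterns agree, the melts cannot locate a site. Results differ among labs, and detergents can stabilize or destabilize, so check the direction and size on your albumin. Then titrate by surface plasmon resonance or calorimetry. Claim domain III only if binding saturates with plausible stoichiometry and depends on that domain. Otherwise, describe the shift as domain-dependent and leave the site unassigned.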